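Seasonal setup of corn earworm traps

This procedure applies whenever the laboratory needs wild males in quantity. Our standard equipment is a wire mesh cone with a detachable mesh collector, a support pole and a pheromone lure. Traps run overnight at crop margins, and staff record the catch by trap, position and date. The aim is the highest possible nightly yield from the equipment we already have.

1. Dress both cone and collector in white cheesecloth. This step matters most, because males seem to find traps partly by brightness against foliage, and uncovered wire catches fewer. Yellow will serve, but black, gray and green are too dark.
2. Attach each piece independently, keeping the mouth and funnel open, so that the trap still fills and empties normally. Standardize weave and layers for consistency.
3. Suspend the lure in the middle of the mouth, conventionally 1 to 1.5 meters above ground. Choose an unobstructed spot so males can see the cloth.
4. Renew stained cloth, because catch falls as brightness fades.
5. Verify the benefit, which may be modest or severalfold. Rotate identically baited wrapped and bare traps nightly through every position in several blocks to balance site effects.
6. Review raw counts together with each trap's fraction of its nightly block total, since moth abundance changes. Score survival if you need live insects.
7. Recalibrate any spray threshold developed with bare traps, since wrapped ones would reach it too early.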